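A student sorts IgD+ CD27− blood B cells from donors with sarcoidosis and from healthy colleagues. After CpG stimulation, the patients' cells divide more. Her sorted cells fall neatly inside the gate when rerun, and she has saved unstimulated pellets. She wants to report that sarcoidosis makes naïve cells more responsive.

**What could her rerun miss?**

Memory cells sharing those markers could be commoner in patients. They can approach a third of computational CITE-seq naïve gates, though physical sorts look inexplicably cleaner. Reports disagree, so she must check.

**How should she check?**

She should sequence each pellet's receptors, count mutations per sequence and compare heavily mutated fractions between groups, testing whether any imbalance explains the proliferation.

**Should she add CD20, CD21 and CD24 gates?**

She should consider them only after finding contamination. They sacrifice cells, have only computational backing and can leave the confounding intact.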